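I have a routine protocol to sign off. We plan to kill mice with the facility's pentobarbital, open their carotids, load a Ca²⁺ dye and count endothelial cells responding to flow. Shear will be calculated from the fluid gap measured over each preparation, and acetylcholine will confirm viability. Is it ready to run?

Uneven tissue thickness could distort the shear, but measuring every gap covers that.

What bothers me is a product identified only by its generic name. Manufacturers' versions can behave differently in a delicate assay while passing the standard controls. Two brands of the oxidase test used to identify bacteria can disagree on one isolate, for unknown reasons, and yield different species names.

Our unspecified product is the pentobarbital, and it might make healthy arteries look indifferent to shear. In rat carotids, Pentoject almost eliminates flow responses and Euthatal doesn't. Washing fails to restore them, and acetylcholine still works. For mice this is only a suspicion.

Before signing, I'll substitute rising CO₂, with death confirmed by an approved method that spares the neck. If the facility needs its barbiturate, we first compare that exact product with CO₂ in a few mice, scoring flow without agonist, and repeat whenever the product changes.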